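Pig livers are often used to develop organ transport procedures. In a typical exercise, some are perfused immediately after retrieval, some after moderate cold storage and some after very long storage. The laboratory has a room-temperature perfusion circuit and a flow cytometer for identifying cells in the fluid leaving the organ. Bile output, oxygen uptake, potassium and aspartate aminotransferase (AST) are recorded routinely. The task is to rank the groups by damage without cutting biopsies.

Grade the groups by the hepatocyte share in perfusate accumulated over the entire recirculation period. The first effluent is tempting because it ought to contain whatever storage loosened. However, severely injured livers yield their intact hepatocytes late, so their initial share can be roughly eightfold below that of moderately injured livers. Cells may lyse in storage or need sustained flow to detach, but the cause is unsettled.

The following volumes and markers are for rats and must be adapted for pigs.

1. Divert the first 100 ml and keep it separate.
2. Recirculate about 400 ml at 21 °C for three hours. Use the same duration and pressure limits throughout, because release changes with time.
3. Mix and collect the recirculated perfusate before adding any fresh fluid. This is the grading sample. A subsequent flush separates groups less clearly.
4. Within an hour, concentrate the cells at 200 g and stain them.
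5. Gate whole nucleated cells. Count those positive for ASGR1 and negative for CD45 and the endothelial marker SE1 as presumed hepatocytes.
6. Calculate 100 × hepatocytes / all nucleated cells. Report absolute counts too, since total release shrinks with injury.
7. Confirm that the share rises with AST and falls with bile output and oxygen uptake. Suspect severe injury when a first effluent has few hepatocytes but high AST and potassium.

The supporting evidence is limited to rats and provides no viability cutoff for an individual organ. Before relying on the procedure in pigs, analyze the initial, recirculated and final flush fractions from fresh, moderately injured and severely injured livers. Adopt a fraction only if it orders all three correctly. The severe group is essential, because the first effluent can look perfectly satisfactory when only fresh and moderately injured organs are compared.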